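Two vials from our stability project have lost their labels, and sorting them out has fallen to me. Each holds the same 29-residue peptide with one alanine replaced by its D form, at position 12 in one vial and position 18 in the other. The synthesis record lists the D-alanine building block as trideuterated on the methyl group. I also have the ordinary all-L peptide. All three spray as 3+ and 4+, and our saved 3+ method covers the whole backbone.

I would normally read masses off the 3+ ladder, and the flaw is that an unlabelled D-residue shifts none of them. Finding one takes intensity comparisons, where a lower precursor charge can erase the clue despite good coverage. But this D-alanine carries three deuteriums, adding 3.019 Da to every fragment containing it, whichever precursor I pick. So I'll keep the saved method and check b12 through b17 against the ordinary peptide. They will be heavier for the position 12 vial and unshifted for the position 18 vial.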